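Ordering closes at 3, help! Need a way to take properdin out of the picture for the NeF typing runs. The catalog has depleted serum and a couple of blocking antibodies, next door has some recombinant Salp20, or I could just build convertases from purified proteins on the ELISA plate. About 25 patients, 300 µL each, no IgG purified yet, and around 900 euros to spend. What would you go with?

Borrow the Salp20 and type by hemolytic convertase stabilization with and without it (rabbit erythrocytes, C5 blockade). Start at 6.25 µg/mL of undiluted serum and confirm complete inhibition, as you would for blocking antibodies. A yes/no binding ELISA can mislabel properdin-inhibited NeFs as independent, because they often still bind with added properdin.

For a supporting plate titration (zero, 0.5 to 4 µg/mL properdin, preferably higher too), order C3b, factor B, factor D and properdin, plus protein G spin columns and anti-human IgG if you lack them. The budget is tight, so cover the hemolytic reagents first and borrow the antibody or resin if necessary.

Purify IgG from about 100 µL per patient for confirmation, because patient serum brings its own properdin. That would also undermine depleted serum.

Pilot with normal serum and a known positive in both conditions, reading each once its control has decayed. Aliquot the properdin on arrival, because repeated freezing and thawing aggregates it.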